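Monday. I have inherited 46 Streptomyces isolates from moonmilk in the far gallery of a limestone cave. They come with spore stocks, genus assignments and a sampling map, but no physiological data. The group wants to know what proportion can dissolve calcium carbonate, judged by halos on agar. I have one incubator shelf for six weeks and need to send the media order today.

My first thought was to feed them all glucose, since organic acids attack carbonate. But the effect of glucose depends on the base. It can promote clearing on dilute nutrient agar and suppress it on minimal agar, for reasons still unknown in the latter case. With sugar everywhere, I could miss more than half of the dissolvers.

My primary plate will therefore have no added sugar. Per litre, I need 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. I must tell the kitchen that omitting glucose is deliberate. I will also record the nitrogen source, because ammonium salts can cause acidification during growth.

The second batch will be identical apart from 5 g/l glucose, to catch the few isolates that may need it. If the shelf has room, I will add 1:100 nutrient agar with 2.5 g/l CaCO₃, with and without 2 g/l glucose. The sugar-free nutrient agar is the first to go, as ammonia from amino acids probably prevents clearing there.

All 46 get spotted on every medium and spend four weeks at 28°C beside uninoculated plates. Growth and clearing get separate columns.

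I will give the group the fraction positive on each medium and the fraction positive on at least one, labelled as a lower bound. Since the evidence for suppression is limited, I will check its direction here by counting isolates that clear minimal agar only without glucose against those that clear it only with glucose.

Nothing gets called negative until it has been on the sugar-free minimal plate, and then my wording will be "no detectable dissolution" on the listed media. The positives will tell us what these isolates can do in the laboratory, leaving open what they do in the gallery.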